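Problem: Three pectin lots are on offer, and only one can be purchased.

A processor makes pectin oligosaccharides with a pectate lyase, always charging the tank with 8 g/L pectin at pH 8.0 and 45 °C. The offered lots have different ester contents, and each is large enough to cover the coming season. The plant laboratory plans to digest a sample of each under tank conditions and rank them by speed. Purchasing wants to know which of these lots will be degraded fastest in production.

Run the comparison as planned, at 8 g/L only.

A ranking of commercial pectins becomes misleading when it is read as an enzyme's preference for methylation. Products also differ in molecular weight, which can outweigh ester content, and a gap seen in dilute solution can close at higher concentration. Here the choice is among these particular lots at the concentration the tank always uses, and no difference is being credited to esters. Whatever makes a sample react faster under those conditions belongs in the result, so a larger pectin panel and kinetic curves are unnecessary.

1. Obtain a representative sample of each offered lot, and match its lot number to the quotation.

2. Dissolve each at 8 g/L using plant water and the normal production procedure. Match the tank's calcium level, adjust to pH 8.0 and warm to 45 °C. Keep the holding time the same for all samples.

3. Prepare three independent digests per lot and one control without enzyme. The control shows the background absorbance and any breakdown in the warm alkaline solution alone.

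4. Add the production dose from a single enzyme batch, and stir all vessels alike.

5. Withdraw samples at fixed intervals over the normal batch time. Stop each reaction in the same way, dilute into the instrument's linear range and read absorbance at 235 nm, or use the plant's routine measure of degradation.

6. Plot progress against time and find how long each digest takes to reach the production endpoint. Compare the differences between lots with the scatter among replicates.

7. Record the ranking by lot number, together with the enzyme dose and tank conditions.

Recommend the lot that reaches the endpoint soonest. If the leading two cannot be distinguished, buy the cheaper one.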